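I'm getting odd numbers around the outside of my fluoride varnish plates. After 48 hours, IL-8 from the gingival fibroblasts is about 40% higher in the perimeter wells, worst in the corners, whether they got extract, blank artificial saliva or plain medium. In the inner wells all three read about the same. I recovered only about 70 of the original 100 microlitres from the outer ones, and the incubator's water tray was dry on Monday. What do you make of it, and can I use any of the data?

This is evaporation, almost certainly from the dry water tray. Going from 100 to 70 microlitres concentrates IL-8 about 1.43-fold, which matches your 40% rise, and corners dry fastest.

You can use the inner wells, provided their volumes held up and each condition still has enough replicates. Check the second ring too. Exclude the whole perimeter regardless of treatment, and record why. I wouldn't correct those values by volume for reporting, because the cells also sat in concentrated medium and extract.

The inner wells suggest that the varnish extract doesn't raise IL-8 at this dose and time. That is a legitimate result, as long as viability was good and a positive control shows the cells could respond. If you didn't include one, add IL-1-beta at about 1 ng/mL to the repeat.

Refill the tray with sterile water and put it on a weekly check. Next time, fill the perimeter with 200 microlitres of sterile PBS, spread treatments across the inner 60 wells, and keep plates away from the door. Weighing a plate of PBS before and after 48 hours will show whether the fix worked. If it loses more than about 5% of its liquid, check the door seal and use a humidified, vented box. Warn anyone else who had plates in there that week.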